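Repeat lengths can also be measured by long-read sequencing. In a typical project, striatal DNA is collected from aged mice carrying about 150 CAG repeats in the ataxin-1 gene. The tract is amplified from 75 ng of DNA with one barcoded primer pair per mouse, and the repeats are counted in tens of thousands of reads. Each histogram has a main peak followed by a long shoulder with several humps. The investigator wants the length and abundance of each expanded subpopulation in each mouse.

Deep sequencing describes the PCR product precisely, but the humps may have arisen during amplification. For N input copies, an amplifying fraction e and a peak share f, the sampling coefficient of variation is about 1/√(Nef). With 10,000 copies, a 4% peak varies by 5% if all amplify, and by 50% if one in a hundred does. Extra reads cannot reduce this error.

Direct evidence for shifting peaks is thin and comes from capillary traces, and sparse amplification is only a possible cause. Measure the variation in your own assay as follows.

1. Amplify a few representative samples about eight times each, with separate barcodes. Resequence one product to isolate instrument noise.
2. Prepare at least three to five independently barcoded PCRs from every mouse. These counts are starting points. Raise them to n = (s/d)² if necessary, where s is the pilot standard deviation and d is the desired standard error.
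3. Obtain the inherited length and baseline width from early tail DNA. Neighboring bins within a stutter cluster are not separate populations.
4. Divide each histogram by its total read count, and fit Gaussians until about 98% of the area is explained.
5. Match components between reactions, with a tolerance well below their spacing. Report the mean and standard deviation of position, height and area, together with the number of reactions containing each peak.
6. Flag peaks that are inconsistent or disappear on averaging. If few remain, report the averaged distribution and expanded fraction.
7. Repeat some samples with threefold more DNA. Real peaks should hold their positions, while chance humps should move or flatten.
8. Check abundances with known mixtures of two lengths, because longer alleles are underrepresented.

Step 2 matters most, since a pilot on other animals cannot establish which of this mouse's peaks will recur.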